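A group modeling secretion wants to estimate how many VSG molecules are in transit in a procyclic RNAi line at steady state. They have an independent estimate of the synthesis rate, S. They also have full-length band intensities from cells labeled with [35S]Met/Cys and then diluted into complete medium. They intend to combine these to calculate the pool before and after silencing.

The obvious route is to read off when the band halves, set k = ln(2)/t½, and calculate the pool as N = S/k. Any proportional error in that time passes straight into N.

Let P be labeled full-length VSG, R the released fragment, and s(t) any labeling after dilution. Then

dP/dt = s(t) − kP and dR/dt = kP.

Only when s = 0 does P/P₀ equal exp(−kt). Yet some such lines keep labeling for up to 30 minutes. If this adds a fraction a of the initial label, quickly relative to transport, the later curve is

P/P₀ ≈ (1 + a)exp(−kt).

It crosses one half at [ln(2) + ln(1 + a)]/k. For a = 0.2, both that time and the calculated pool are about a quarter too large. Normalizing to the peak does not cure this, since labeling and export are both still running there.

Adding the two rate equations gives d(P + R)/dt = s(t). The total therefore exposes the unwanted term, and blocking translation removes it.

1. Measure P + R by immunoprecipitating cells and medium at 0, 5, 10, 20 and 30 minutes, induced and uninduced, with and without cycloheximide. Not every line is affected, and a constant drug-free total needs no inhibitor. A falling total suggests degradation or poor recovery.
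2. If the total increases, find the minimum dose that levels it, trying 10–100 µg/mL final.
3. Pulse for about 15 minutes at 10⁸ cells/mL. Give both cultures nine volumes of warm medium already containing the drug, mix, and chill the zero samples immediately.
4. Follow three biological replicates for about four hours, fit P/P₀ = exp(−kt), and carry the uncertainty into S/k. Half-times longer than the chase give poorly determined pools.
5. Compare late decay with and without inhibitor, because the model needs a rate that holds in translating cells.

The resulting N counts all VSG between synthesis and surface cleavage.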